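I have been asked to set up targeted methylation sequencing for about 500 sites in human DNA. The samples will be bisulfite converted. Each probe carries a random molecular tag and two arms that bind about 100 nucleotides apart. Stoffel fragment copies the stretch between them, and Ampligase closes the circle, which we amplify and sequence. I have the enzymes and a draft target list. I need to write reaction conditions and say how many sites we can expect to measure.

I will start with 5–50 nM dNTPs and a 16-hour fill at 50 °C. The polymerase's Km would suggest far more, but correct circles compete with empty and chimeric products, and extra nucleotide can reduce the share with inserts. The mechanism is unsettled and results vary among labs, so I must test this here.

Will the nucleotides run out? Maximum demand is genome copies × targets × gap length. With 100 ng, that is 30,000 × 500 × 100 nucleotides, or about 2.5 fmol. Even 5 nM in 25 µL supplies 125 fmol.

My procedure will be as follows.

1. I will favor arms of about 28 nucleotides with low GC content and few CpGs, and replace CpG-dense targets where possible.
2. I will combine 100 ng of DNA with 25 pM of each probe, since 10 ng would leave most targets poorly covered.
3. After denaturing, I will hybridize for one hour at 54 °C and one at 50 °C.
4. I will add preheated mix to give 25 µL containing 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzyme and additive amounts are workable but not optimized.
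5. I will incubate for 16 hours at 50 °C, because short or hot fills cost inserts.
6. Before committing samples, I will pilot the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C.

Empty circles inflate library concentration, so the pilot needs sequencing. I will classify reads as insert-containing, empty (under five bases between arms) or unrelated, and flag arms from different probes. Among conditions rich in inserts, I will pick the one covering most targets, then collapse reads by tag and check methylation with an independent assay.

I should promise only about 250 sites at 20 reads. If every site matters, I will propose multiplex amplicons.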